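Dear colleague,

Anyone studying a bacterial sensor kinase would naturally assume that a mutant which controls its reporter gene normally is a healthy enzyme. Yet the purified protein may phosphorylate itself very poorly. What little activity remains is enough to run the reporter, and an important residue gets dismissed.

Immunologists meet something similar. Chloroquine can deplete the surface molecules that display antigen to T cells, while a control with ready-made peptide looks fine, probably because so much peptide saturates the response anyway. Both tests demand too little to reveal damage. That brings me to your proposal.

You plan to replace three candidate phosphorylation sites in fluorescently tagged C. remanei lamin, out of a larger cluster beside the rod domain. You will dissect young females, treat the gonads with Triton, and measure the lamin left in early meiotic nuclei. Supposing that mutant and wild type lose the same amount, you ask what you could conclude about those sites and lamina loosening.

Your verdict would rest on a single endpoint, which a weakened process might reach as fully as a healthy one. The untouched sites correspond to the kinase's leftover activity, and detergent to the generous dose of peptide. You could write off three sites that really contribute.

I can only suspect this in your species. In C. elegans, though, extraction does miss a partial defect: lamin lacking two sites washes out normally, probably thanks to residual phosphorylation, yet hardly shifts from rim to interior at meiotic entry.

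You could therefore claim only that extractability was unchanged. To say more, make unextracted gonads a main readout. Take single equatorial confocal planes, subtract background, and find each nucleus's rim-to-interior ratio. Divide the transition-zone mean by the mitotic mean within each gonad, checking that wild type gives less than 1. If your mutant rises toward 1, the sites contribute. If both assays look normal, report no detectable effect and mutate more of the cluster.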